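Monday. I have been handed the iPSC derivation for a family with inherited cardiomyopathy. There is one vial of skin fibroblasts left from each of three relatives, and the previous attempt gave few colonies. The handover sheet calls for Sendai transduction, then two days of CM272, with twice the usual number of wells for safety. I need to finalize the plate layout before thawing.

This plan could cost me all three vials. CM272 switches on interferon response genes, which probably block the RNA replication Sendai needs to supply the factors. The drug roughly triples lentiviral yield, but it cannot replace missing factors. I could get no colonies, and doubling the wells would not rescue that.

I am striking CM272 from this run. If we still want it, I will move to episomal plasmids and treat after transfection. The evidence is thin, so any spare cells can test the combination against vehicle, with vector RNA and viability tracked during week one.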